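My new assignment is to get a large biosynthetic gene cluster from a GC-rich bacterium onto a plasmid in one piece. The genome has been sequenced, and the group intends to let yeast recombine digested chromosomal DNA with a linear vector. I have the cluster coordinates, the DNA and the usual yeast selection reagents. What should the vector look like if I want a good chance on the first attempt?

The usual first choice is a pair of 50 bp hooks inside the pADH1-URA3 cassette. That is cheap, but so little homology sometimes yields no clones. The roughly 130 bp limit only applies between promoter and gene, though, so I can build left arm, promoter, cut site, URA3, right arm, using 1 kb from each cluster boundary. After linearization, 5-FOA will eliminate end-joined vectors because they express URA3, and spare true captures because they have lost it. With little evidence on yields, I'll rely on PCR and restriction mapping to judge mine.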